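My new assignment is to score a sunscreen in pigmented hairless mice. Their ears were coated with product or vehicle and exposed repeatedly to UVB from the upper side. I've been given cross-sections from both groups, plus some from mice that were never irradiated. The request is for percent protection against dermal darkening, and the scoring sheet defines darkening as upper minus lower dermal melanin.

That subtraction worries me. Shaded dermis can lose melanin during repeated exposure, and if the total stays constant, upper minus lower doubles the real darkening. Support comes from one laboratory using C57BL/6J mice, so I'll check this strain myself.

After confirming that the unirradiated mice were matched and processed alike, I'll measure dermal melanin area per millimeter in each animal. I'll compare each group's upper face, lower face and sum with theirs. Upper-face protection is then 100 × (vehicle − product)/(vehicle − unirradiated). Unless vehicle raises the sum, I can't claim the sunscreen prevented net accumulation.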